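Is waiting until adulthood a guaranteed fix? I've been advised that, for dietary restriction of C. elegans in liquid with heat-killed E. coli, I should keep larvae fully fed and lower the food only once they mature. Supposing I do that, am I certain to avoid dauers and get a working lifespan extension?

It prevents the food cut from causing dauers, because adults cannot enter dauer. Longer life isn't guaranteed, as your dilution might starve them instead.

The advice rests on practical observation rather than a charted dilution series, but follow it. Halving a heat-killed ration that supports growth in liquid can arrest larvae, whereas live food stretches much further. Never restrict larvae without first seeing them mature on the reduced ration.

Rear yours on a proven full ration, check for adulthood around 72 hours, then wash and split them, leaving one group fully fed.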